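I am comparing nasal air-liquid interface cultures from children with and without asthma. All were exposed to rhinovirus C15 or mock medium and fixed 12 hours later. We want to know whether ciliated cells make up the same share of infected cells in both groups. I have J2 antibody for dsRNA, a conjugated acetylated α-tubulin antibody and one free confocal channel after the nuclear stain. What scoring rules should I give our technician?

Put FOXJ1 in the free channel and make it the basis of cell identity. Infected ciliated cells can keep this transcription factor after their apical tubulin has dispersed. Counting tufts could therefore turn a group difference in damage into an apparent difference in target cells.

Use clone 2A5 at 1:200 with J2 at 1:1000, detect them with IgG1- and IgG2a-specific secondaries respectively, and add the tubulin conjugate last. Calibrate on each child's mock, then image the whole depth at intervals no larger than 1 µm.

Have your technician link each dsRNA signal to its nucleus and fill in two columns. Identity is ciliated if FOXJ1 is present, ciliated but flagged if there is only an unmistakable tuft, and otherwise non-ciliated. Tubulin is apical, dispersed or absent. Untraceable cells go on a separate list. For each child, calculate the ciliated share of scorable infected cells with and without using FOXJ1.

Not every lab sees this pattern. Check that untufted FOXJ1-positive cells are enriched among infected cells relative to neighbors and mocks, and that flags are rare.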